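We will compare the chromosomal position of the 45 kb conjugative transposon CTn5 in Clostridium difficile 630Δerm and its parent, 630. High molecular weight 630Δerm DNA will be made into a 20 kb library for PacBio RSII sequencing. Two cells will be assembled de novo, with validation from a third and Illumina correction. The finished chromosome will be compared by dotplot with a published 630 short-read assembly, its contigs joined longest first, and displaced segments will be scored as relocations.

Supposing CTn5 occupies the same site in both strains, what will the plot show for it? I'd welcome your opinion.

Reading relocations from a dotplot works for finished chromosomes, because a coordinate on either axis then represents a real position. Your PacBio assembly should have that property. Although 20 kb reads won't span all of CTn5, they can anchor each end in its flanking DNA and bridge most repeats.

The 630 sequence you plan to use lacks that property. Joining contigs longest first makes their coordinates depend on length, and their orientations are arbitrary too. Short-read assemblies break at repeats, and 630 has many, including rRNA operons and related mobile elements. You should expect dozens of contigs or more, with displacements of hundreds of kilobases to megabases, easily enough to mimic movement of a 45 kb element. The third cell and Illumina correction only validate the other axis.

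A true misassembly within a published contig could also misplace CTn5, but that requires a specific error at this locus and is much less likely. The scrambling from concatenation occurs even if every contig is perfect.

CTn5 will therefore most likely appear off the main diagonal, possibly reversed or split, in a plot full of displaced blocks, and your rule would falsely score it as relocated. If it lies within a larger contig, it will stay collinear with its neighbours while that whole block is displaced. If it forms its own contig, it will look deceptively like an independent transposition. Use the closed 630 chromosome instead, with the same start and orientation, where an unchanged CTn5 will lie on the continuous diagonal. Then compare the sequences flanking both ends, and call a relocation only if those differ, confirming the junctions and empty site by PCR on your own stocks of both strains.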